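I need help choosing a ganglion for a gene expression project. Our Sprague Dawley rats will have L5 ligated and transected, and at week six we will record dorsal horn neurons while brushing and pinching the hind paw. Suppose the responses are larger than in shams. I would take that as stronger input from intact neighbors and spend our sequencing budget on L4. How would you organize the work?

Six weeks is long enough for L5 to be supplying the paw again. Its severed axons bypass the tie, carry sciatic signals by week two and arrive in the foot in weeks three to four. Larger responses could include their contribution, so they would not by themselves single out L4.

Build the recording session around removing that input. Expose the ligature under a dissecting microscope and search its ventral side for a strand running to the sciatic nerve. Release the stump together with every bit of new growth, cut through them at the old injury site, and begin recording straight away. Evoked L5 responses are abolished, leaving paw input to the spared fibers.

The cut also removes nearly all spontaneous L5 firing, which could shift dorsal horn excitability. A smaller response afterward therefore would not prove that L5 had carried the missing portion.

Base the sequencing choice on the recordings made after the cut. If spared input still evokes larger responses than in shams, go ahead with L4.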